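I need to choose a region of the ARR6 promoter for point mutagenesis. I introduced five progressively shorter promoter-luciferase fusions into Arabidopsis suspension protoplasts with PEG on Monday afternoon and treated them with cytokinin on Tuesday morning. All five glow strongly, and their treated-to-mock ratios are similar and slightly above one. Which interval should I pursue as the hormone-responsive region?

Normally you would find the deletion where induction disappears, but overnight incubation can flatten even the intact promoter's response, probably because luciferase accumulates beforehand. These ratios cannot locate your element.

Repeat the series within one day. Six hours after transfection, divide each sample into mock and treatment wells, supply 200 µM D-luciferin, and record an hour of baseline. Then add solvent or 1 µM trans-zeatin and keep recording. Once the full-length promoter responds clearly, compare ratios of integrated signal and mutate the interval whose removal loses induction.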